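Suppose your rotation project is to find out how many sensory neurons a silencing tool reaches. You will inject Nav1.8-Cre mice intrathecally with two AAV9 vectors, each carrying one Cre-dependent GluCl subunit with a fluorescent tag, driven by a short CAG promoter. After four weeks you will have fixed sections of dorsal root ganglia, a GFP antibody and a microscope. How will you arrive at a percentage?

Each number in your spreadsheet begins as light from one neuron, combining antibody bound to the tag with tissue background. With these vectors the tag signal is weak, so positive and negative cells are hard to tell apart, even though the channels work. Perhaps each cell makes little protein, or perhaps fixation and autofluorescence hide it. That remains unsettled.

So begin by staining injected and uninjected tissue, imaging both alike, and plotting intensity per neuron. Keep neighbouring sections RNase-free. Do you see a distinct positive group, with everything else matching uninjected tissue? Does the count hold when you nudge the threshold? If so, use your antibody.

If not, look for the mRNA with RNAscope and an eGFP probe. Run a negative-control probe too, take its mean intensity plus two standard deviations, and count neurons above that line. Whichever readout you choose, score injected Cre-negative mice to measure leak. The probe sees either subunit, whereas a channel needs both, so report an RNAscope result as the percentage of neurons carrying tag mRNA.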